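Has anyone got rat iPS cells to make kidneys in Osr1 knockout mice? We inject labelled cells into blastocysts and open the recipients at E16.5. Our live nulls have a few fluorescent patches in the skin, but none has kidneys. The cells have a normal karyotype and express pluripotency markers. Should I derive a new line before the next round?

Keep the line for now and collect at E13.5. Kidney rescue takes something like 30–40% rat contribution in the tail, a level apparently incompatible with life beyond E14.5. Any successes were probably dead before you looked. Run every tail through a flow cytometer, then plot zero, one or two kidneys against percentage labelled, keeping genotypes separate. Report the fraction of live null chimeras with kidneys above and below the transition you see, since the quoted range is thinly supported. Weak chimeras alone cannot show that rescue is impossible. To see nephrons develop, give explanted kidneys five to seven days in culture.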